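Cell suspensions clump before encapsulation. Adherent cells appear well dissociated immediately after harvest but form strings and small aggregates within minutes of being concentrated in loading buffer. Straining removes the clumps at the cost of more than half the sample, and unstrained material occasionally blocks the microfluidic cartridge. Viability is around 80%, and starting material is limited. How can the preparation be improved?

Strings that form on concentration usually mean DNA released from dying cells, so add a DNase step. After harvest, incubate with about 100 µg/mL DNase I for 10 to 15 minutes at room temperature in EDTA-free buffer containing magnesium and calcium. Then wash twice in calcium- and magnesium-free PBS with 0.04% BSA, because carryover can degrade DNA targets.

Limit further damage by harvesting subconfluent cultures, rinsing off floating cells first, and using the shortest effective Accutase or TrypLE treatment. Spin at 200 to 300 g for five minutes, and use wide-bore tips and low-binding tubes. Keep cells cold and dilute, concentrating them only when the cartridge is ready.

To confirm the cause, treat a small clumped aliquot with DNase in a compatible buffer. If the strings vanish but compact aggregates remain, cells are also re-adhering. Add 0.5 to 1 mM EDTA to the first wash after DNase and omit it from the last. If clumping occurs only in loading buffer, use the lowest recommended cell concentration and load immediately.

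Strain while the suspension is still dilute, using a pre-wetted, small-volume 40 µm strainer and rinsing it afterward, which should greatly improve recovery. Reserve dead-cell removal beads for persistent trouble, since they also cost cells.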